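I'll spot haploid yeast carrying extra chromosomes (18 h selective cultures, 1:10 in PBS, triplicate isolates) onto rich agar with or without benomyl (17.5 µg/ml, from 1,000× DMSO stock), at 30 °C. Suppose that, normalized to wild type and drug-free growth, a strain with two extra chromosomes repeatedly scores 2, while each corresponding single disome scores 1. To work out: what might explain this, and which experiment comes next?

If the chromosomes acted independently, I'd expect one times one, so a score of 2 suggests an interaction. My first question is whether the ratio could manufacture it. A double disome growing half as well as wild type without drug would score 2 if both left only the same faint inoculum on benomyl. That requires almost complete inhibition, whereas I'd expect measurable growth from dense spots at this dose and temperature. The single disomes probably also grow slowly yet score 1, which argues against a general benefit of slowness. The raw spot values will show whether the double really grows better on drug.

I also wonder about a resistance mutation or further chromosome change acquired during construction. That could explain one isolate, but it would have to recur in all three, which is unlikely if they arose independently.

My likeliest explanation is therefore a real interaction between dosage-sensitive genes on the two chromosomes. They might supply cooperating components of tubulin folding, spindle function or drug export, or have two small effects that together cross a threshold.

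Next I'd map the responsible regions in karyotype-confirmed strains, keeping one extra chromosome intact while deleting large segments from the extra copy of the other, and then doing the reverse. Removing either whole extra chromosome should return the score to 1. Within segments that do the same, I'd delete single copies of candidate genes, then add each candidate on a centromeric plasmid to the opposite single disome to see whether resistance returns.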